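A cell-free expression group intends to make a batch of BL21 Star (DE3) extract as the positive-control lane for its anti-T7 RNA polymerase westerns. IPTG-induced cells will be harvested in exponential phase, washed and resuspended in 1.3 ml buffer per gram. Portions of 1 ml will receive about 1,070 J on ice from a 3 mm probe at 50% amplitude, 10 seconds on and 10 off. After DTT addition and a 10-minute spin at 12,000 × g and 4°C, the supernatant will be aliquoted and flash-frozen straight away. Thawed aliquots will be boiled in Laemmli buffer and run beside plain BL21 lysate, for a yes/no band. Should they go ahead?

A band on this western registers polypeptide of about 99 kDa that the antibody recognises after boiling in SDS. The group wants it to mean that the blot can detect T7 RNA polymerase. For that, the cells must make the protein, enough must reach the supernatant, and it must remain recognisable at roughly full length.

Production is well supported. The DE3 lysogen carries the polymerase gene under lacUV5 control, so IPTG induces it without any plasmid, and exponential cells are suitable material. Plain BL21 lacks that gene, which makes it an appropriate neighbour for distinguishing the polymerase from cross-reacting host proteins.

Recovery is the step most open to question, because about 1,070 J is a substantial input for 1 ml. Heating or foaming could inactivate enzymes and reduce the extract's performance in cell-free synthesis. However, nothing here depends on activity, as the sample will be deliberately denatured anyway. Sonication would matter only if it destroyed or precipitated nearly all the polymerase, leaving too little after the spin. With pulsing on ice, a normally soluble protein and such a concentrated suspension, that is unlikely. Partial loss, or incomplete lysis, would still leave a yes/no answer intact. The 12,000 × g spin removes debris and will not sediment soluble polymerase.

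Degradation is also a small concern. T7 RNA polymerase is known to be nicked by the outer membrane protease OmpT during lysis, but BL21 strains lack OmpT and are deficient in Lon. Cold handling and immediate freezing limit what other proteases can do. Skipping the run-off incubation and dialysis used for some cell-free extracts costs nothing, since those steps serve protein synthesis, and the DTT is entirely compatible with Laemmli buffer.

Each step from induction to band is therefore supported by the strain or the handling, and the first western will itself show the result beside the correct negative control. A separate activity assay or sonication trial would answer a question this lane does not ask. They should go ahead as written.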